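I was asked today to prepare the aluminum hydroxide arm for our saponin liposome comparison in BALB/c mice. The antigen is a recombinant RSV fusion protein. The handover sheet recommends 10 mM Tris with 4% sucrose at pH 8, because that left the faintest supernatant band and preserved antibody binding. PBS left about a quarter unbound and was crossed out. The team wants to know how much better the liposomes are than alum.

That sheet tells me where the protein sticks best, but I need to know where it immunizes best. Summing concentration times charge squared over the ions and halving gives an ionic strength of about 5 mM, even before the gel dilutes it. Alum with that little salt can underperform despite excellent binding, and I would be crediting the liposomes for my weak control.

My lead recipe will therefore be 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, all as final concentrations. PBS goes back on the list, since a quarter unbound does not disqualify it. I will recheck binding, solubility and epitopes, then keep mixing and holding times fixed and watch the settling.

The mice should decide. I will give 0.1, 1 and 10 µg with constant aluminum, include protein alone, and compare IgG and neutralization after each injection. The salt effect has little direct evidence behind it and may differ for our protein, so I would like the inherited recipe as an extra arm. If cages run short, Tris–NaCl stays.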